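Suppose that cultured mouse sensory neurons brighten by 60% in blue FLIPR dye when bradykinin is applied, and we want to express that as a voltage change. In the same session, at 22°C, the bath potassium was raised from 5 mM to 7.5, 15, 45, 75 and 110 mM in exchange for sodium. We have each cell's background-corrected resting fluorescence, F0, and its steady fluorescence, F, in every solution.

No voltage was measured in any of these solutions, so the dye's sensitivity will inherit any error in the voltages we assign.

The dye redistributes with apparent charge z, giving ln(F/F0) = |z| × ΔV/25.4 mV. Where potassium governs the membrane, the Nernst relation gives ΔV = 25.4 mV × ln(K/5) + c, with c absorbing departures near rest. Substitution yields:

ln(F/F0) = |z| × ln(K/5) + constant.

Fit this line to the four steps above 10 mM. Bradykinin's effect is then (25.4 mV/|z|) × ln(1.6), or about 17 mV at the expected z of −0.7. Accuracy near 10% is attainable, although clamp confirmation in neurons is lacking.

Now let the true voltage span be r times the assigned span. The fitted magnitude becomes roughly 0.7r, and every answer is divided by r.

Guessed Goldman-Hodgkin-Katz permeabilities can assign too narrow a span. With r = 1.5, |z| passes 1 and responses lose a third.

Conversely, potassium may fail to dominate, as happens even in HEK cells. With r = 0.5, |z| is 0.35 and responses double. Any magnitude well below 0.6 therefore needs electrical verification before use.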